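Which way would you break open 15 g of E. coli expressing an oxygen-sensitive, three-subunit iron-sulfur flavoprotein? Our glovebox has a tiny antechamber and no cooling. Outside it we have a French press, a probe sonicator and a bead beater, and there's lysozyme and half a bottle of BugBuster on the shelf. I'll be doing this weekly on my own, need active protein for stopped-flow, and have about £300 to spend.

I'd use lysozyme plus freeze-thaw in sealed vessels, opening them only inside the glovebox. It generates no heat, needs nothing bulky in the antechamber, and is easy to repeat alone.

Freeze the cells as a thin sheet or small pieces. In the box, resuspend 15 g in 60 mL of anoxic 50 mM Tris pH 8, 150 mM NaCl and 10% glycerol, with 1 mg/mL lysozyme, protease inhibitor and 10 µM of the appropriate flavin. Add 1 mM DTT if your column tolerates it. Stir for 30 to 45 minutes, using prechilled metal blocks to keep things cool. Divide among gas-tight, freezer-safe polypropylene tubes, no more than half full, and do two or three cycles outside between dry ice and cool water, ideally within a bag filled with box gas. Back inside, add DNase at 10 µg/mL and 5 mM magnesium chloride, and wait until it pours easily. Spin at about 30,000 g for 30 minutes at 4 °C in O-ring sealed tubes.

Spend the money on those tubes, the blocks and DNase. Leave plasticware in the box for a day or two beforehand, and rehearse the cycle with faintly blue reduced methyl viologen, which will bleach if a seal leaks. On the first run, compare soluble protein with a small, fully sonicated sample. If release is poor, add 1 mM EDTA during the lysozyme step, provided the enzyme tolerates it, and remove it before any nickel column.

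The French press is the best fallback if yield stays low or the enzyme tolerates brief air exposure. Use a chilled, nitrogen-flushed cell at about 16,000 psi and collect through tubing and a needle into a vented, purged bottle. Sonicating in open air and bead beating both bring oxygen and heat, but pulsed sonication in ice water under argon, in anoxic buffer with DTT and flavin, is another option. Your enzyme may or may not tolerate it, so compare specific activity with the freeze-thaw lysate first. I'd leave the BugBuster unless a small comparison shows that activity and flavin content survive, because detergent can disturb the complex, and a partly damaged population will give you misleading extra phases in stopped-flow.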